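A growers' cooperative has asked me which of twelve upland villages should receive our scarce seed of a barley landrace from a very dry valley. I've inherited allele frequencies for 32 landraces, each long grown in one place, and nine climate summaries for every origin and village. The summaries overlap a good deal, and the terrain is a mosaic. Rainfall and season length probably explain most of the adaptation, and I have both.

Ordinarily I'd put all nine summaries into one latent factor mixed model, but with 32 landraces it can't reliably tell which correlated variable deserves the credit. That noise would pass straight into the genomic offset, possibly leaving me worse off than matching climates without any genetics.

Giving each summary its own model should be steadier, even though overlapping effects get counted again. First I'll standardize the climates, put the villages on that scale, and pick K from a genetic PCA. Then, using all L filtered SNPs, I'll loop over k in LEA with `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`, where Y is frequencies and X is climate. Placing the outputs side by side gives B. A village differing from the dry valley by vector d scores dᵀBᵀBd/L, and low scorers get seed first. Merely totalling nine individual offsets would throw away the cross terms.

Only simulations back this, and farmed barley is a further stretch. I'll see whether climate distance, leading climate components and leaving out each landrace give similar shortlists, and tell the growers where they don't.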